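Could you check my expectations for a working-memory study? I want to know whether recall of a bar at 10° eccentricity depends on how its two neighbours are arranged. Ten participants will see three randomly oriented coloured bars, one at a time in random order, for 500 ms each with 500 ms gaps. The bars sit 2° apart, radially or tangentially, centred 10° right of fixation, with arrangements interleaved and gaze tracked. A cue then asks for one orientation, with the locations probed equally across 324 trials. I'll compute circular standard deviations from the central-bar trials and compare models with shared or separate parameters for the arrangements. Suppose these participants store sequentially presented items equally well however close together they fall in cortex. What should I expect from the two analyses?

Let's ask what this design borrows. The radial versus tangential comparison comes from crowding, where simultaneous neighbours interfere more along the radial axis, along which they lie closer in cortex. Our bars appear separately, with 500 ms gaps that outlast ordinary crowding and masking, so little perceptual difference should carry into recall. The central bar also occupies the same location in both arrangements, which matches its visibility.

Could analysing only that bar hide an effect on the flankers? It would need to affect them while sparing the item with two close neighbours, which is unlikely, and your supposition excludes a storage effect anyway. Flankers also sit at 8° and 12° radially but about 10.2° tangentially, so including them would mix eccentricity into the comparison.

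We might also get swaps between neighbours, which inflate circular standard deviation. To matter, they would have to differ between arrangements, and distinct colours and separate presentation times give little reason to expect much difference.

We should therefore expect similar circular standard deviations for the two arrangements, with individual scatter from having about 54 central trials in each. A comparison that penalizes complexity should favour shared parameters, since separate ones would mostly fit noise.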